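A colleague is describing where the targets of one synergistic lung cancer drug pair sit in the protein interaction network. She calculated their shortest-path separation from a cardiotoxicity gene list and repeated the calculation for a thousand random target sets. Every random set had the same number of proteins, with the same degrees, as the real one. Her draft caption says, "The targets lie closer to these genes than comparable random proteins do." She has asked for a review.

A hasty result could mistake a generally well-connected target set for one that is unusually close to this list, and then call that closeness a cardiac hazard. The trouble arises when raw distances are compared across different drug pairs and read as risk. Synergistic pairs without warnings tend to be nearer both toxicity and disease genes than antagonistic, flagged pairs, possibly because their targets are more numerous or central.

Here, however, every set being compared has the same size and degrees. Neither property can account for a gap between the real targets and the random ones, and the caption claims only network position. Separation is the right measure, and her analysis can proceed in the ordinary way.

1. She should use one fixed network throughout, work within its largest connected component, and report any genes that fail to map.
2. With A as the pooled targets and B as the cardiotoxicity list, she should find each member's shortest distance to the opposite set and average these to get d_AB. Shared genes count as zero.
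3. She should calculate d_AA and d_BB by averaging each member's distance to the nearest other member of its own set.
4. She should compute s = d_AB − (d_AA + d_BB)/2 for the real targets and for each random set, recalculating d_AA each time.
5. She should count the random sets, k, whose separation is at least as small as the real value, and report the empirical probability (k + 1)/1001 alongside the distribution.

If the real value falls in the low tail at her chosen significance level, the caption stands as written. The methods should give the network version, edge threshold and matching procedure so that others can repeat the calculation. There is no need to add a random walk or an enrichment classifier, since she is making no attempt to tell beneficial pairs from harmful ones.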